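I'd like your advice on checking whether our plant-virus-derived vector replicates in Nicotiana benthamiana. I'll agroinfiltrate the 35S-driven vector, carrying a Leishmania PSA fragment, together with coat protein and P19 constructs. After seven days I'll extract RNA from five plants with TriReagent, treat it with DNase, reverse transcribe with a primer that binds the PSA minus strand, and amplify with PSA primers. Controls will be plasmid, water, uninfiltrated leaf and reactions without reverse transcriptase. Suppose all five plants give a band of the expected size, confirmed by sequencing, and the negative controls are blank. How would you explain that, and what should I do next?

I'd say you have PSA RNA in the leaves, but you can't yet say the vector replicates. Your blanks argue against DNA carryover and contamination, and sequencing confirms the identity. But would a dead vector give the same band?

It easily could. The 35S promoter makes abundant transcript without replication, and host polymerases such as RDR6 can copy that into antisense RNA. P19 binds small RNA duplexes downstream, so it won't reliably prevent this. Plus-strand RNA can also self-prime during reverse transcription. Those products might be rare, but endpoint PCR needs very little, and they would appear in all five plants with the right sequence.

So I'd next infiltrate a polymerase-dead version, such as a GDD motif mutant, with the same coat protein and P19 constructs. I'd compare minus-strand levels over time by tagged-primer RT-qPCR, including a reverse transcription without primer and a pure plus-strand transcript to measure false priming. Minus strand accumulating well above the dead vector's level would convince me.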